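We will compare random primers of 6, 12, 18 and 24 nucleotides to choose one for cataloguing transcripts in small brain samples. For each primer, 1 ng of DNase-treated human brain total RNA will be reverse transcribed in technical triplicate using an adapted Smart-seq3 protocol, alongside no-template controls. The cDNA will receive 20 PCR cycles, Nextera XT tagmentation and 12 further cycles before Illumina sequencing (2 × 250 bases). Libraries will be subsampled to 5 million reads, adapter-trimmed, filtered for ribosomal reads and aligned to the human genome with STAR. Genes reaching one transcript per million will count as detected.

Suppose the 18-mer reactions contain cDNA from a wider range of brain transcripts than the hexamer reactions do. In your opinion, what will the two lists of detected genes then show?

One nanogram of total RNA contains roughly 10–30 pg of mRNA, or some 10–30 million molecules. A transcript at one per million thus starts with a few tens of copies, of which only a few may become cDNA. Capture is limiting near the threshold, so a primer that copies more kinds of transcript has room to lengthen the list. The 32 PCR cycles will distort abundances but cannot restore transcripts that were never copied.

Sequencing depth could hide that advantage, because subsampling precedes ribosomal filtering. If roughly 80–90% of reads are ribosomal, 0.5–1 million remain, and one transcript per million corresponds to about one read for an average-length gene. Rare genes will therefore drop out of both lists. However, this depth is broadly comparable to the number of captured molecules, so wider capture should still show. Erasing it would probably require the 18-mer to yield substantially fewer usable reads, and since both random primers sample the same predominantly ribosomal pool, there is no strong reason to expect that.

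Misalignment could also add false genes when so few reads suffice. Yet reads of up to 250 bases generally map securely, primer-derived mismatches occupy only a short end that STAR can clip, and the no-template controls expose reagent-derived sequences. Residual errors should affect both primers similarly and are unlikely to generate hundreds of extra genes for one.

The 18-mer list should therefore be longer. The lists will share most abundant and moderately expressed genes, while the 18-mer's surplus will consist mainly of real, lower-abundance brain transcripts. A smaller set will appear only with hexamers through sampling and priming preferences.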